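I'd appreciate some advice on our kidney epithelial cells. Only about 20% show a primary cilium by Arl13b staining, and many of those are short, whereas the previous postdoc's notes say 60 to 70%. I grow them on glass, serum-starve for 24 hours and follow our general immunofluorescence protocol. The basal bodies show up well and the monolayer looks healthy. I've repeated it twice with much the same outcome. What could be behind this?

My best bet is that the cells aren't fully quiescent when you fix them. A healthy monolayer can still be too sparse or too young to ciliate well, and that would explain both the low frequency and the short cilia. Let them reach full confluence, wait another two or three days, then rinse twice and starve for 48 hours in 0 to 0.5% serum. MDCK cells often need a week or more after confluence, whereas IMCD3 cells are quicker. Check the postdoc's notes for seeding density, timing and whether they used filters.

Next I'd suspect the general staining protocol. Arl13b is membrane associated, so methanol or strong detergent can weaken it, and rough washing can break cilia off while leaving basal bodies intact. Try warm 4% paraformaldehyde for 10 minutes, then 0.1% Triton for five, pipetting gently against the wall. Co-stain for acetylated tubulin, since axonemes without Arl13b point to a staining problem.

You could also be undercounting. Apical cilia often point towards the objective, so they look like dots or sit above your focal plane. Take stacks at 0.3 to 0.5 µm steps, extending several microns above the cells, and measure length in 3D.

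Start by taking stacks of your existing slides, as that costs only an hour. Then run one plate comparing your current timing with the longer confluence and starvation, staining each with both protocols and scoring about 200 cells per condition. Adding Ki67 on spare coverslips will show whether many cells are still cycling.

If everything stays near 20%, test for mycoplasma and thaw an early passage, ideally the postdoc's own stock. Growing them on permeable filters is the other good fallback, because better polarisation often improves ciliation.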